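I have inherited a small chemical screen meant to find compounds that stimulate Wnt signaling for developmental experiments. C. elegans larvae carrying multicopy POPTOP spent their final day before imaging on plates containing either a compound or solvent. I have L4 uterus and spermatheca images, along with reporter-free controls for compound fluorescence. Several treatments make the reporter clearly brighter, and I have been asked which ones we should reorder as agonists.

I should require POP-1 localization and a cell fate result before calling anything an agonist. In this tissue, POPTOP can increase along with nuclear POP-1, and loss of the activator LIT-1 makes it two to three times brighter. A compound that blocks POP-1 export could top my ranking while weakening signaling.

First, I'll check our strain, because experience differs between labs and I am extrapolating from genetics to compounds. I expect sys-1 RNAi to dim it about tenfold and a temperature-sensitive lit-1 mutant, shifted for the final day, to brighten it. Another tissue, stage or treatment window would need fresh calibration.

Second, I'll calculate (treated intensity − background)/(solvent intensity − background). The baseline is weak and noisy, so solvent variation will set my cutoffs. Hits get labeled only as brighter or dimmer.

Third, I'll repeat the bright treatments under pop-1 or sys-1 RNAi. The gain should disappear, though that won't prove that natural targets are activated.

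Fourth comes the localization that my decision needs. I'll image GFP::POP-1 and LIT-1::GFP in treated gonads, where a whole-animal Western could miss a change. Nuclear POP-1 going up while LIT-1 goes down would point toward faulty export.

Fifth, I'll count seam cells, starting a tolerated dose in mothers so that exposure isn't too late. Sixteen per side is normal. Fewer suggests unsignaled anterior fates, while loss of POP-1 repression gives roughly 35–45.

Sixth, I'll measure nuclear GFP::POP-1 in seam sisters as posterior divided by anterior. A shift from about 0.75 toward 1 means asymmetry is being lost. Counts alone won't do, since either excess or insufficient LIT-1 lowers them.

Finally, I'll prioritize compounds whose localization and fate both support stronger signaling. Those with excess nuclear POP-1 and missing seam cells may be antagonists, and the rest stay unclassified. Even my best calls will be provisional, because seam cells only indirectly reflect the gonad.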